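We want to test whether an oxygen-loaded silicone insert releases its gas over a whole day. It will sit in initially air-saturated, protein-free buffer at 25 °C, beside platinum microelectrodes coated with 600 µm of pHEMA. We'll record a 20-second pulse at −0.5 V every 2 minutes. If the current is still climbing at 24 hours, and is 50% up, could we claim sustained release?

Protein fouling, the usual objection to day-long recordings, can't arise in your buffer.

Your evidence, though, would be a signal that grows as readings accumulate. Where measuring leaves a residue of change in the device, elapsed time and amount of use rise together, and one trace can't separate them.

These sensors are known to gain current with use, possibly through an effect of reactive intermediates on the coating. Your schedule alone can add roughly 65% in a day, so an insert that emptied early could appear to keep working.

You couldn't make the claim, even though oxygen has time to diffuse back between pulses. Cut the total from 720 to 24 by reading hourly, which should bring the drift to about 3%. Run three or more sensors on that schedule beside an air-equilibrated insert, and check all sensors at air saturation before and after. A continuing rise well above that control, with calibrations nearly unchanged, would support sustained release.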